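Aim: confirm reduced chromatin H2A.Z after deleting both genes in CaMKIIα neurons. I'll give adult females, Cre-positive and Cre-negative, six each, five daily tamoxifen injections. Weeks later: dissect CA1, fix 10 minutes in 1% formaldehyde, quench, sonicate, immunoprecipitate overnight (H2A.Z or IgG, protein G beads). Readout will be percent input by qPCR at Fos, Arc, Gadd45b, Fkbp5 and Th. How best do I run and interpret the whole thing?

I'll run it as planned and take lower percent input in Cre-positive mice as confirmation of reduced chromatin H2A.Z. I'll process genotypes together, shear to roughly 200–500 bp, reserve input from matched chromatin amounts, and compare each locus with mice as replicates. Control signal should sit well above IgG.

Could losing whole nucleosomes explain a drop? That would still mean less bound H2A.Z, which is all I'm claiming. With both genes deleted, loss of the variant is also much the likeliest cause of a fall across five loci, so the conclusion doesn't require H3 normalisation. I expect a partial decrease, because glia, interneurons and unrecombined neurons in CA1 keep their H2A.Z.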